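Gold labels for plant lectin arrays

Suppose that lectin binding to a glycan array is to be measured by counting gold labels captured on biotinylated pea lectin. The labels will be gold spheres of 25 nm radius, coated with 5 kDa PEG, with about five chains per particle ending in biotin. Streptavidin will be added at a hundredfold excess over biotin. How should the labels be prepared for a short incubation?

Shorten the background thiol-PEG to 3 kDa, mixing it with 5 kDa biotin thiol-PEG at a 1575:1 molar ratio. Then add the coated particles slowly to stirred 170 nM streptavidin. With both chains at 5 kDa, such particles bind targets roughly ten times more slowly despite a hundredfold protein excess, probably because adjacent chains screen the biotin. Where lengths must match, loading at 1.7 μM recovers most of the activity. Weak and active labels have the same size distribution, so accept a batch by its capture on a biotin surface.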